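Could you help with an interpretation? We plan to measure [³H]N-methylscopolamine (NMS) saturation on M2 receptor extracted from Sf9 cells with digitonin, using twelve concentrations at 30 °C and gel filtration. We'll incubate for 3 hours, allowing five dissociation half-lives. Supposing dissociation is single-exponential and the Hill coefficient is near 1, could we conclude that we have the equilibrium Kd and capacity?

Your argument uses the speed of one step, ligand release, to certify that the whole system has settled. That works when the sites stay the same throughout. If they also change state slowly, occupancy follows that change long after the fast step is over, and the curves may still look simple.

Your receptor appears to behave this way. NMS binding peaks at about 20 minutes and then falls markedly, probably because sites shift toward lower affinity. At 3 hours you would be partway down, and would report too high an affinity, too many sites, or both. Neither single-exponential dissociation nor a Hill coefficient near 1 excludes this.

The fall is easily mistaken for denaturation, but it ends at a nonzero plateau that holds from 9 to 21 hours. Incubate for about 15 hours, and expect a Kd near 10 nM. To confirm the timing in your extract, follow specific binding below, near and above Kd, sampling densely in the first hour and then at 3, 6, 9, 15 and 21 hours. Call your values equilibrium constants once the chosen time lies on all three plateaus.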